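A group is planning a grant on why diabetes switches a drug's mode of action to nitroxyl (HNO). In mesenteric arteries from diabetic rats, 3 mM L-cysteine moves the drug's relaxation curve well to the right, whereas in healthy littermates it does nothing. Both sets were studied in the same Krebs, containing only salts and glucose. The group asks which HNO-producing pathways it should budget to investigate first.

The usual approach treats cysteine sensitivity as a measure of HNO's contribution, which assumes that the test works equally well in both groups. Without a chelator, it may not.

An observed shift requires both that HNO contributes and that cysteine can block it in that preparation. To isolate the second requirement, hold the first fixed with a known donor, Angeli's salt. In chelator-free Krebs, its curve can shift severalfold in diabetic arteries yet barely move in healthy ones, where EDTA restores inhibition. It follows that one unchanged mediator could produce the entire apparent switch.

The first expense should therefore be a repeat with about 26 µM EDTA throughout. In each group, test the drug and Angeli's salt with and without 3 mM cysteine, added five minutes earlier. The EDTA evidence rests on one donor, so these controls are essential. Estimate control pEC50 minus cysteine pEC50, and the loss of maximal relaxation, with confidence intervals. Either change indicates inhibition.

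Pursue the switch only if Angeli's salt is inhibited in both groups while the drug still differs. Even then, HNO remains a supported hypothesis awaiting proof.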